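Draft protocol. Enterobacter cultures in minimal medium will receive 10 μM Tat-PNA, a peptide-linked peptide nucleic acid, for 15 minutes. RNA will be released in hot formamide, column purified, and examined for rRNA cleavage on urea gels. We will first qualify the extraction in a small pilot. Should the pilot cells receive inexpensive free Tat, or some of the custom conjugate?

Comments. The cheaper pilot tests a substitute for the real sample. Processing artifacts can depend on the complete treatment, so a substitute may pass a method that later manufactures an apparent effect.

Here that effect would be scored as rRNA cleavage. In Salmonella, Tat-PNA and hot formamide together yield clearly shifted 23S and 16S bands despite cleanup. The shift is absent with free Tat, and with lysozyme lysis on the same columns. Its mechanism is unresolved, and whether Enterobacter shares it needs testing with the conjugate itself.

1. Prepare untreated cultures and cultures given each intact conjugate, including a scrambled sequence.
2. Extract half of each as drafted.
3. Stabilise and pellet the remainder. Incubate in TE with 0.5 mg/mL lysozyme for 5 minutes, then add 3.5 volumes of RLT and ethanol to 60%.
4. Purify everything on miRNeasy columns and compare equal loads.
5. Keep formamide only if it introduces no shift relative to lysozyme.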